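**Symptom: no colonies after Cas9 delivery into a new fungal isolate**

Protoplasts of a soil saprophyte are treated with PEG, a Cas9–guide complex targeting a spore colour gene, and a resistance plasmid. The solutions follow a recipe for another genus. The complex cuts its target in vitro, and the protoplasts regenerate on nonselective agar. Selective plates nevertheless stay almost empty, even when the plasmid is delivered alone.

**Possible cause.** Failure with plasmid alone points away from the guide. Suspect the sugar in the protoplast buffer and PEG solution. A sugar can support excellent regeneration yet give almost no transformants.

**Remedy.** Leave out Cas9 while you establish delivery.

1. Make separate buffers with 200 g/L mannitol, sorbitol or sucrose, each in 50 mM CaCl₂ and 50 mM Tris-HCl, pH 8.0. Keep mannitol despite its being nearly saturated. Dissolve it with warmth and look out for crystals.
2. Test each buffer with 20%, 40% and 60% PEG4000 prepared in that buffer, in triplicate. Changing one factor at a time can miss the only working pair.
3. Hold protoplast batch, DNA amount and plating medium constant. Include sucrose at 1.10 M to match the molarity of the others.
4. Select by transformant count, verify stable colonies by PCR, and then restore Cas9.

**Limits.** Mannitol with 40% PEG is the starting point for Ilyonectria, on limited evidence. Other fungi may favour another sugar, and editing needs its own check by sequencing.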